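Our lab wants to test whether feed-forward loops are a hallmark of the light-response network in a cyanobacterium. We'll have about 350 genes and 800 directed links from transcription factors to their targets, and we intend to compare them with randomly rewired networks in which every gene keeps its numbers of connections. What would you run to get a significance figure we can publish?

Most people would run one big randomization and quote its p-value. But in E. coli's regulatory network, edge-switched runs of 10,000 can disagree markedly, and yours could go either way.

Run four sets of 10,000 with different seeds. Test both loop count and concentration (loops divided by all connected triples), because one can rise as the other falls. For conflicting runs, try more switching between samples first, and call lasting disagreement unresolved. Publish the range of empirical p-values across the four runs, labeled separately for each statistic.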